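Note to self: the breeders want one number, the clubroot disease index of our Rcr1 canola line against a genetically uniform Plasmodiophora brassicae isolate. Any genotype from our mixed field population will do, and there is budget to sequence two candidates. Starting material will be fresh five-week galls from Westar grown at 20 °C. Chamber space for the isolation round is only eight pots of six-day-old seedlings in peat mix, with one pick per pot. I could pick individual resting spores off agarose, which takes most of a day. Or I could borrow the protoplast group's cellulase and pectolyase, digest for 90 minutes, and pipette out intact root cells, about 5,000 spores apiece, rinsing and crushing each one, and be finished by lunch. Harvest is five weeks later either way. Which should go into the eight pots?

A single resting spore is the obvious route to uniformity, but it only helps if it makes a gall, and I have eight attempts. Single-spore inoculations usually fail. Assuming a success rate of 5 to 10%, eight pots give a 66 to 43% chance of no gall at all, and I would not find out for five weeks. Even at an assumed 20%, I would get two candidates only about half the time.

An intact cell supplies about 5,000 spores. That does not guarantee infection, but it should improve the odds considerably. The question is whether those spores are one genotype. A gall can certainly be mixed, but the spores within one cell commonly derive from a single plasmodium, so a cell is a much tighter bottleneck. Coinfection of that cell, or fusion and recombination before sporulation, could still leave a mixture. That risk matters, because a virulent minority could inflate the disease index on Rcr1. However, I can sequence two candidates and need only one to pass, whereas I can do nothing with eight healthy plants.

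Would the digestion harm the inoculum? Cellulase and pectolyase attack plant walls, while resting spores have tough, chitin-containing walls and are inside the cell, so 90 minutes is unlikely to matter. Five-week galls may contain immature spores, but that affects both methods and hurts a lone spore most. Free spores from broken cells could be carried over, which the rinsing already addresses. Picking cells might favour common genotypes, but any genotype will do. The half day saved hardly counts against a five-week wait.

I will put one rinsed, crushed, spore-packed cell into each of the eight pots. Before the Rcr1 test, I will sequence spores from two separate galled plants deeply enough to see minor alleles, and use a candidate with essentially one allele at each single-copy site, describing it as single-cell derived and uniform to that detection limit. I am fairly confident this gives the better chance of a usable isolate, although uniformity remains an expectation until the reads are back.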